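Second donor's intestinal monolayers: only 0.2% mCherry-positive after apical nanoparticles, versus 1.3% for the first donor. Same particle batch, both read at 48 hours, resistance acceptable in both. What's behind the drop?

My best bet is that the second donor's monolayers were more mature or carried more mucus when you dosed them. Apical delivery is inefficient in polarised intestinal cells, so small differences in culture state can move it severalfold, and acceptable resistance only tells you that the sheet is sealed. With one run per donor, you can't yet separate donor biology from that particular preparation.

First, check the counts. If you used flow, 0.2% of 10,000 cells is only 20 events, which autofluorescence or a shifted gate could explain. Gate live singlets against each donor's own untreated control and collect enough for at least 100 positives.

If the gap holds, compare days since confluence, and stain spare inserts for Ki67 and MUC2, using Carnoy's fixative to preserve mucus. Fewer cycling cells would favour maturity, in which case match the time since confluence or dose two days earlier. More mucus would favour trapping, so try 10 mM N-acetylcysteine at neutral pH for 10 to 15 minutes, rinse, and recheck resistance before dosing.

Next, consider whether the first donor's figure was inflated. Cells at the rim or in small damaged patches can transfect readily while barely affecting resistance. Image whole inserts with ZO-1, and score only intact interior regions if the positives cluster. Unpolarised cells lying on top of a sealed sheet might also take up your particles more readily, so check both donors in confocal side views and count integrated and overlying positives separately. Before discounting those on top, check undosed inserts, an earlier time point and apical washes, since they may have been transfected within the sheet and then extruded.

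If the donors were dosed on different days, the particles may also have lost potency through storage or freezing and thawing. Test them on HEK293 cells against a fresh aliquot, and switch to single-use aliquots if they have faded.

The quickest decisive experiment is to run both donors together at matched passage, with three inserts each, with and without the mucus wash, plus subconfluent cells on plastic. A gap confined to inserts points to maturity or the apical barrier, while one that persists on plastic suggests intrinsic uptake or expression differences. If it repeats across independent preparations, treat it as donor variation, titrate the dose for each, and add a third donor.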